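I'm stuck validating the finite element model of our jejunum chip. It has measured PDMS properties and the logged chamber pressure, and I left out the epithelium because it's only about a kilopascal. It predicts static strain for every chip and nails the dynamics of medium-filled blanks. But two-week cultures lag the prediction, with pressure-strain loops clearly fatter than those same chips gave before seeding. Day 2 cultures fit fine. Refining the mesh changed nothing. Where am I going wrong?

You're probably missing the epithelium's damping. Omitting its stiffness is reasonable, as your static fits show. But recovery time is roughly total damping divided by total stiffness, so thick, mature intestinal tissue can add lag and fatten loops without altering equilibrium strain. The effect isn't consistent between labs, so check it on your chips alongside the other causes.

- The tissue and adherent mucus may dissipate energy themselves. If lag survives the fluid tests below but disappears on stripping with unchanged pneumatics, add a damper in parallel with the device or a viscoelastic layer of measured thickness. Fit the damping directly, because generic monolayer moduli and loss tangents can badly underestimate it.
- Stretching displaces medium, and villi, mucus and debris may be restricting the lumen and outlet, while the epithelium seals the membrane pores. Repeat the loop with both channels opened to reservoirs, then after a gentle flush. If it narrows, add channel resistance and reduced membrane permeability to the model.
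- Condensate may have collected between your pressure sensor and the chambers. Suspect this if lag survives stripping or appears in a blank incubated for two weeks, and dry the vacuum path.

Do the stripping last, trypsinising for about an hour and confirming the cells are gone, and record a step response and loops from about 0.02 to 1 Hz at each stage. Even if you can't isolate the cause, you can add one lumped damper per culture age, fit it to the step and validate against the loops. Report that as effective system damping against the stripped baseline, since it describes the whole assembly and won't give you the tissue's own viscosity or modulus.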